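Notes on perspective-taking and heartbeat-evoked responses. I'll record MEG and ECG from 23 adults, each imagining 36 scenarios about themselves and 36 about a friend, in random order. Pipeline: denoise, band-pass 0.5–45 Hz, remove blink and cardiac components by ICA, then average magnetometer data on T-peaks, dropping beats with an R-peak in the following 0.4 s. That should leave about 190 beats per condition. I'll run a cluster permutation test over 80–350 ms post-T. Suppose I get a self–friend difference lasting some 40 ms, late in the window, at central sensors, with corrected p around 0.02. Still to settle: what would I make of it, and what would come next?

I'd take it as moderate evidence that the heartbeat-evoked response differs between imagining myself and a friend, and next confirm that it is neural and heartbeat-locked.

The permutation test already corrects across sensors and times, so a brief cluster counts, although its edges aren't precise timings. Random order balances drift. Residual cardiac field is an unlikely explanation, since ICA reduces it, the window largely follows the T-wave, and my rejection rule excludes the next R-peak.

As routine follow-up, I'll compare interbeat intervals and run the same test on the ECG, expecting no difference. I'll then repeat the analysis with surrogate heartbeat times, which should abolish the effect, and localize its sources.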